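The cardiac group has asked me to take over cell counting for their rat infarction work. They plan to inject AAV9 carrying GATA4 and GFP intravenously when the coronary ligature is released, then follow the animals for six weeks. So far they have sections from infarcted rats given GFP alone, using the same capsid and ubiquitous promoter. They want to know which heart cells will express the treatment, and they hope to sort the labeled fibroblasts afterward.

The disease model is right, but these slides lack the cargo. GATA4 regulates many genes, so it could alter the state, survival or vector expression of cells it reaches. A population that is prominent with GFP alone might nearly vanish from the therapeutic map. My grounds for concern are narrow and come from brain, so I need to measure this in heart.

First, and most important, I'll give the actual GATA4 construct to infarcted rats at the planned dose, by the planned route, at reperfusion. Reporter-only rats with and without infarcts will show what injury contributes. Since GATA4 might change cell identity, I'll keep it in the vector and arrange independent lineage tracing.

Second, I'll harvest at roughly three days, one week and six weeks. The last harvest alone would miss anything transient.

Third, I'll stain GFP and GATA4 with troponin T for myocytes, CD31 for endothelium, PDGFRα for fibroblasts and CD68 for macrophages. The heart makes its own GATA4, so I'll also need a probe specific to the vector transcript.

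Fourth, I'll treat infarct, border and remote muscle as separate samples, giving cells per square millimeter beside each percentage. Otherwise, a smaller scar could masquerade as altered targeting.

Fifth, I'll size each sort from that vector's own results. Rats per pool will equal the fibroblasts needed divided by the product of green cells recovered per rat and their fibroblast fraction. Cytometry must confirm that yield. If it is tiny, I'll consider sorting by fibroblast marker regardless of GFP.

Finally, I'll assay dark populations for cargo RNA and vector genomes, and compare treatments within a cell type. Fewer green cells could mean reduced entry, silencing, weaker expression or cell loss, and counting alone won't tell me which.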